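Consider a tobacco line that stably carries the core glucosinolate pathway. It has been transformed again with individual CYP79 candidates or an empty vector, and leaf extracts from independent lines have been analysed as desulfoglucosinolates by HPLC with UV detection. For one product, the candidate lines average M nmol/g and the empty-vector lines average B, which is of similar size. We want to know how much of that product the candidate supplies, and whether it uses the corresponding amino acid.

The detector cannot tell who made the oxime behind a glucosinolate. Ignoring sampling error, M = E + H, where E comes from the candidate and H from the host in those same plants.

Write H = sB, where s is the fraction of background that survives when the candidate is present. Then E = M − sB.

Ordinary subtraction sets s = 1. Yet an active CYP79 can push background below detection, so s may approach zero. Subtraction then understates E by (1 − s)B, and extra replicates leave this bias untouched.

If the candidate does not raise host production, s lies between 0 and 1. Since E cannot be negative,

max(0, M − B) ≤ E ≤ M.

The procedure follows from this.

1. Probe s using lines with an active CYP79 that does not accept this amino acid. Match the parent line and growth conditions, and measure every product in both controls.
2. Tabulate unsubtracted means, both controls and detection limits.
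3. If the unrelated enzyme lowers background, reject s = 1. Subtract only where background proves stable. When M is far above B, the choice hardly matters.
4. Give attributed amounts as the interval. If M = 2B, the candidate supplies between half and all of the product.
5. Take a significant excess over B as support for substrate use. At M = B the interval spans zero to M, so nothing is excluded. If the candidate makes other products abundantly and a comparably active control eliminates background, weak activity is suggested. Test oxime formation in microsomes given only that amino acid.
6. Because E also depends on downstream conversion, repeat with both aliphatic and aromatic core pathways before ranking or excluding substrates. Test chain elongation separately.

The unrelated enzyme cannot supply the candidate's own s. Evidence for suppression is sparse, competition is an untested explanation, and weak enzymes may suppress less. The result describes capability in this host and leaves the native role open.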